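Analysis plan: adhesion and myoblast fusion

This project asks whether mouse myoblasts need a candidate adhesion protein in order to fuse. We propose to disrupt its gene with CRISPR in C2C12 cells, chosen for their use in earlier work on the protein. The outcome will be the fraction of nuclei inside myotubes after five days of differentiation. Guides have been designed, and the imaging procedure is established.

The customary approach accepts a line on precedent and confirms the edit by sequencing, but a silent gene can be edited too. Unchanged fusion would then say little about the protein, and differences between clones could be mistaken for its function. Editing will therefore be conditional on expression.

We will extract control samples from several unrelated C2C12 RNA-seq studies, recording differentiation state. For each, we will divide the candidate's value by the protein-coding sum and multiply by one million. Zeros will count only where modestly expressed genes such as Tbp are well detected. Values consistently under roughly one part per million will outweigh the precedent and prompt a search for other myoblasts.

We will then examine our stock by intron-spanning qPCR and with an antibody validated on positive and negative lysates. A Ct in the mid-thirties, or at least five cycles after Tbp, will be an approximate warning. Because differentiation may induce the gene, we will also sample fusing cultures. Convincing expression there will override the public tables and allow editing to begin.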